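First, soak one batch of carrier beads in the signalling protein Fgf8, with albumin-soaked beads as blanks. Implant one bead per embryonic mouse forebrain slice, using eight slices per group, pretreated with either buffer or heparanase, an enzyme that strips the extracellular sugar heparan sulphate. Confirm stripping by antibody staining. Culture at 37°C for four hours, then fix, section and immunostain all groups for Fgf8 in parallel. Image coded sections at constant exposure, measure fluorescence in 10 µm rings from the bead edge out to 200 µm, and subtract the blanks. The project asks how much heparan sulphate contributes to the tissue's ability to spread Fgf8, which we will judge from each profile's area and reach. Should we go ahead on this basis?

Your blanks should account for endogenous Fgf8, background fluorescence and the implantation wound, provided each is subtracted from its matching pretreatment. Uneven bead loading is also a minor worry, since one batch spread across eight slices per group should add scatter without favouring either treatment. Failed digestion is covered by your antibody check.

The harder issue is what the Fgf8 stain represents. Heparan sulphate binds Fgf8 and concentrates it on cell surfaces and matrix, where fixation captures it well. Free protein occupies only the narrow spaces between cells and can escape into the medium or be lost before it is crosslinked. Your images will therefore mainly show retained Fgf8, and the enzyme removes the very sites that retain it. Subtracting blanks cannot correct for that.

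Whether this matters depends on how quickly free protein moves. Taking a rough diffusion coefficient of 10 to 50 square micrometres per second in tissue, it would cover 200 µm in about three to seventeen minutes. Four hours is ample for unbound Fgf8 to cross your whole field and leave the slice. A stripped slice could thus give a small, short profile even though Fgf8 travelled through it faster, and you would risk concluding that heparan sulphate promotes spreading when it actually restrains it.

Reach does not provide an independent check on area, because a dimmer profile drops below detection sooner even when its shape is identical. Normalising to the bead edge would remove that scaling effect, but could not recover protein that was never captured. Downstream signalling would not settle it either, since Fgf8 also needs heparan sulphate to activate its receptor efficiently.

If Fgf8 can leave the slice that quickly, though, what happens to the bead supplying it? Each holds a finite load, and sharing a batch makes the beads equal only at implantation. Tissue that carries protein away faster, or protects it less well, could run its bead down sooner. A stripped slice might then show a broad gradient early and almost nothing at four hours because its source had faded. Your rings begin outside the bead, so they could not distinguish this from poor spreading. The set-up does not tell me whether the reserve is large enough to prevent it, so that needs measuring.

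I would not proceed with the single endpoint. Fix slices at one, two and four hours, and measure Fgf8 in a thin band just inside each bead's edge, using a common exposure that does not saturate. Compare tissue profiles only at times when bead signals match between groups, remembering that they show retained protein. Depletion is only a suspicion here, but I am confident that your present design cannot exclude it.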